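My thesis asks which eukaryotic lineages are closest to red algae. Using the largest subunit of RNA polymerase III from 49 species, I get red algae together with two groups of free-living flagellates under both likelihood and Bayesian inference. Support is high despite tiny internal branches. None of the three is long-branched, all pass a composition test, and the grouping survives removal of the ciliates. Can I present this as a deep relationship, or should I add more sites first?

More sites can reinforce a systematic error, so first ask whether these are merely your slowest lineages. Such lineages keep ancestral residues and can end up together when their faster relatives are drawn to one another. None of your checks excludes that.

Build a divergence ranking that ignores your topology. For every species, count unique changes in columns where only one or two sequences vary. Also add 100 random sequences, one per analysis, matching your alignment's length and mean composition. Run parsimony with 20 random addition orders and tally attachments to tips and stems.

Delete whatever attracts at least 5%, a heuristic cutoff, and measure again. Repetition matters most, as each round exposes divergence that faster branches hid. Plan on four rounds or so, relying on ranks as taxa dwindle, then repeat with each lineage's slowest representative.

If your three keep the lowest scores, particularly with the next slowest as sister, write that the clade may be real but cannot be told from artifact. If membership cuts across divergence and known functional differences, present it provisionally and seek other genes.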